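Looking only at the first and last days, I would call PKH26 a specific dye for resident lung macrophages in mice. Yet during allergen challenge, other immune cells, the dendritic cells, briefly carry it too, possibly from swallowing stained cells.

Beads soaked in the growth factor Fgf8 mislead similarly. In embryonic tissue stripped of heparan sulphate, their initially strong gradient almost disappears as they empty, possibly through faster release or poorer stability. In both cases, the final sample retains little of what came before.

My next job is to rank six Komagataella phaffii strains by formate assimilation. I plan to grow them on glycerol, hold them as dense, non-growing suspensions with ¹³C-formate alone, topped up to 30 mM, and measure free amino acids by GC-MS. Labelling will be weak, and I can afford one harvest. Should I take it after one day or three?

Free amino acids are continually replaced, so their label, like the dye and the gradient, need not last until I look. In these cells it falls by 72 hours, with methionine the known exception. They probably starve on formate, and unlabelled biomass carbon dilutes the pools. I could end up ranking a good assimilator last.

My counterpart of the bead is the formate supply, but the match is loose. I will be refilling mine, and consumption slows regardless, so I must track what the cells use.

I will harvest at about 24 hours, a working choice based on sparse evidence, with unlabelled-formate controls for each strain. Every 5 to 12 hours, before topping up, I will measure residual formate and calculate consumption per hour and unit of cell density. If it drops sharply sooner, I will harvest then.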